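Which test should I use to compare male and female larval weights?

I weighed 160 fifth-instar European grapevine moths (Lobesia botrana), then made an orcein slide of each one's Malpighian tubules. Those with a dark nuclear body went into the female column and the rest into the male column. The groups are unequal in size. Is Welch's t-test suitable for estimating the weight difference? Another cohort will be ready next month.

Your columns arise from seeing or missing clumped W chromosomes, and that clump changes with age. In *L. botrana* females it is distinct in third instars but can dwindle or vanish in highly polyploid fifth-instar nuclei, however good the stain. Your male column may therefore contain females, distorting the difference in a way no test repairs. Relabel those negatives as undetermined. Next month, weigh each larva and identify testes or ovaries during dissection, or rear it individually and sex the pupa. Then apply Welch's test to those groups.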